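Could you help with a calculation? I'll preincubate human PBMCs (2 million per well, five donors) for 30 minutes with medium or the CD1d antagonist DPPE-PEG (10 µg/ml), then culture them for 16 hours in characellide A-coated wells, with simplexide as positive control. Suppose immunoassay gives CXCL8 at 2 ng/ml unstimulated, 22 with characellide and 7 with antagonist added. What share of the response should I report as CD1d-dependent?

Let's start by subtracting the baseline. Characellide adds 22 − 2 = 20 ng/ml, and with antagonist it adds 7 − 2 = 5, so we lose 15 of the 20.

Does the blocking method transfer to this material? It was developed against glycolipid antigens such as α-galactosylceramide, and relies on accessible CD1d and on the antagonist competing for its groove. Our PBMCs include CD1d-bearing monocytes, and characellide is a lipid-bearing amphiphile, so competition is reasonable. Coating the wells doesn't undermine that, because the antagonist reaches the cells first and stays present.

Could DPPE-PEG simply suppress the cells? To explain our result, it would have to remove about two-thirds of total CXCL8 output. Assuming the usual PEG2000 form, we have roughly 4 µM of a generally well-tolerated lipid, so damage on that scale is unlikely. Simplexide won't test this, since it also acts through CD1d, but an unchanged response to a CD1d-independent stimulus such as TNF would confirm selectivity.

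So we report 75% of the characellide-induced CXCL8 response as CD1d-dependent, as defined by DPPE-PEG inhibition, calculating it for each donor against that donor's baseline. The remaining 25% could reflect incomplete blockade or another pathway.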